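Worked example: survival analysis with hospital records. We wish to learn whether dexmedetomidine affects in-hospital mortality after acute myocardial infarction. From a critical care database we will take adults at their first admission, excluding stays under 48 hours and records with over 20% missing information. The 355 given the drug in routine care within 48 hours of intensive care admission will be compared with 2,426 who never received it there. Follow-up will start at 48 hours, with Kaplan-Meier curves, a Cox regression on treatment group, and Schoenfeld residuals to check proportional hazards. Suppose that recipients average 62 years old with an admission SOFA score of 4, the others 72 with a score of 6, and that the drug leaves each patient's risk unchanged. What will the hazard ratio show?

A Cox regression compares death rates among patients still at risk at each moment. With treatment group as its only term, it assigns every difference in mortality between the groups to that term, including differences present before the drug was given.

Clinicians chose who received dexmedetomidine, so we must ask whether the groups differ enough in prognosis to matter. Here they do, and both differences favour the recipients. As rough estimates, ten extra years of age multiply the hazard of death after infarction by 1.5, and two extra SOFA points multiply it by 1.3. Together, these give the untreated group about twice the hazard, with no contribution from the drug.

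The hazard ratio will therefore be well below 1, roughly 0.5, although the true effect is 1. At typical intensive care mortality, this cohort will have a few hundred deaths, so the confidence interval will probably exclude 1, and the Kaplan-Meier curves will separate in the drug's favour. Starting follow-up at 48 hours prevents immortal time bias from the wait for an early dose, but does not make the groups comparable. The Schoenfeld residuals may look fine, since they only test whether the ratio changes over time.

We should adjust or weight for age, severity, comorbidities and other factors measured before treatment. That should move the estimate towards 1, though unrecorded differences may remain. As planned, the analysis will make an ineffective drug look protective.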